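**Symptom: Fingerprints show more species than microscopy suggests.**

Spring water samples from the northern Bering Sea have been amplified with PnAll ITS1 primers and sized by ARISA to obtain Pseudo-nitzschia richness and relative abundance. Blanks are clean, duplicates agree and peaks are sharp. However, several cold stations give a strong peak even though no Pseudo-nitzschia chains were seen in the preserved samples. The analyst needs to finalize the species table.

**Likely cause:** Routine scoring treats each in-range peak as a Pseudo-nitzschia species, which assumes more specificity than these primers have. In northern waters they also amplify Fragilariopsis oceanica at 190 bp, adding a false species and shrinking every true proportion. Clean blanks cannot rule this out, because that DNA really is in the sample.

**Remedy:**

1. Correct sizes against sequenced products, using 1 bp bins.
2. Accept 142 (P. pungens), 147 (P. obtusa), 150 and 151 (P. seriata, counted once), 168 (P. delicatissima), 178 (P. arctica) and 180 bp (P. granii). Note that P. australis shares 150 bp.
3. Move 190 bp and unidentified peaks into separate columns, expressed as shares of total signal. The unknowns could be other genera.
4. Count accepted species, and divide each one's signal by the accepted total. If none remain, enter zero richness and leave proportions undefined.
5. Add the unknowns to obtain an upper richness estimate and an alternative denominator.

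**Verification:** Sequence the strong product from the cold stations, along with any unknown that affects your interpretation.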